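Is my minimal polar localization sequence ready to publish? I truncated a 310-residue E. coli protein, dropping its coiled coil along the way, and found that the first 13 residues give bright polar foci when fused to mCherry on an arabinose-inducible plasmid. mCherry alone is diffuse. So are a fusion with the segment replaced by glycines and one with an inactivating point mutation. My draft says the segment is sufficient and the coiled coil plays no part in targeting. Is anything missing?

The usual approach is to take mCherry foci plus clean controls as proof of sufficiency, but it can hide a need for dimerization. Although sold as a monomer, mCherry appears to self-associate weakly in bacteria and could be substituting for your coiled coil. If foci need both the segment and tag pairing, all three controls will still be diffuse. The tag could make the difference between strong foci and almost none.

The key is to change the tag's ability to pair while holding everything else constant.

1. Fuse the segment to superfolder GFP with lysine or arginine at position 206. This is the construct that matters most. Check the plasmid, since the original superfolder has valine there.
2. Make two dimerizing counterparts, one with alanine at 206 and one with N149Y, using the same linker and tagged end. If they agree, a quirk of one mutation is unlikely.
3. Express each tag alone. Also put the monomeric tag on the full-length protein to confirm that it localizes unaided.
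4. Check by blot that the fusions are intact and similarly abundant, because weak association grows with concentration.
5. Divide cells with foci by all fluorescent cells, scoring about 100 cells in each of three cultures.

If the monomeric fusion localizes, the segment needs no added dimerizer, though it might self-associate. If only the dimerizing fusions localize and the free tags are diffuse, call it "sufficient when dimerized," then check whether a leucine zipper rescues the monomeric fusion. If only mCherry works, report a tag-dependent result of unknown cause. With your present data, leave the dimerization requirement open.

Direct evidence for this artifact is narrow, with pairing inferred from tag variants, and nobody knows how common it is. Your segment may well pass. Artificial rescue would not establish the native protein's oligomeric state, and you should assay function separately, since a localized fragment may be only partly active.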